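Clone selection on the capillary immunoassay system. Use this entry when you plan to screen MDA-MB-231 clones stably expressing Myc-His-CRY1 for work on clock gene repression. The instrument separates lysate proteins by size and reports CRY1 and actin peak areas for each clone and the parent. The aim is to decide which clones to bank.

1. Do not set a minimum total CRY1 area. A line can repress its targets with less CRY1 protein than its parent, despite over tenfold more mRNA.
2. Look for the larger, tagged species, because it confirms expression. As a first approach, advance every clone that shows it, however weakly.
3. Measure DBP mRNA in several independent clones and empty-vector controls, all grown alike. DBP reports repression, and the controls reveal clonal variation.
4. Bank the clones whose DBP falls most reproducibly below the controls, whatever their total area.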